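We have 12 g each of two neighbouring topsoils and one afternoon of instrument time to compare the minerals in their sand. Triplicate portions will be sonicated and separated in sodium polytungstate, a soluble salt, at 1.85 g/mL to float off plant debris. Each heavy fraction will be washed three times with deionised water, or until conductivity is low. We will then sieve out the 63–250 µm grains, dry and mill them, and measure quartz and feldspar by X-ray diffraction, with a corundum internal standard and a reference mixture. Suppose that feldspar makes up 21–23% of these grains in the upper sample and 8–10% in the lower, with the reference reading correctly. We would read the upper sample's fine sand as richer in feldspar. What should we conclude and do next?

The gap is about thirteen percentage points, against a spread of about two within each soil. To doubt it, I need something that treats these two soils differently and can move feldspar by that much.

They might differ in organic matter, so flotation could remove different amounts. But quartz and feldspars have densities of roughly 2.55 to 2.75 g/mL, far above 1.85, so both sink. A few grains might ride up with debris, though sonication works against that, and I see no reason for a large selective loss of feldspar.

Could one soil retain more polytungstate? Tungsten absorbs X-rays strongly, and a calcium-rich soil could form a poorly soluble precipitate that low conductivity would miss. However, I am keeping washed sand, with little surface area, and sieving away the fines. Any remaining absorption should affect the corundum along with the minerals. Diluting 22% to 9% would require contamination to make up more than half the powder, which is implausible here.

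Sonication might break weathered feldspar more readily in one soil, or leave more clay aggregates in the other. Either could shift the figure a little, but I have no sign of such extensive breakage or failed dispersion, and my claim concerns the grains recovered after the same treatment. Different total sand contents do not matter, since I am measuring composition within one size range.

Feldspar cleavage can bias peak heights through preferred orientation, and the soils could contain different feldspars. Yet milled triplicates agree closely and the reference reads correctly. That does not guarantee every percentage point, but it makes a spurious difference of more than twofold unlikely.

The triplicates describe these two samples, so I cannot extend the result across the landscape or say whether weathering or parent material caused it. The proposed reading claims neither.

I am confident that the upper sample's 63–250 µm sand is richer in feldspar, at about 22% against 9%. I will finish the afternoon's measurements as planned and report that, with the replicate ranges and preparation method.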